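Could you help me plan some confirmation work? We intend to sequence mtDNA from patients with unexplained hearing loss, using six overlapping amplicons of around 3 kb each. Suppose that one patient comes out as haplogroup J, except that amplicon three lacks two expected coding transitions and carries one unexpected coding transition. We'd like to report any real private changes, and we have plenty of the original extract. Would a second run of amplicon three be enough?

No, because a second run tests only amplicon three. It is usually the odd amplicon that is wrong, but sometimes it alone belongs to the patient. You would then confirm all three changes and still report a genome made mostly from different DNA.

Start by checking whether another lineage explains the three changes together. Look at the raw reads where amplicon three overlaps two and four, since disagreement at lineage markers suggests separate templates. Agreement won't help if those stretches lack markers.

Then go back to the original extract and set up two targets, with a blank. One is all of amplicon three, including both overlaps. The other is a segment elsewhere whose J markers distinguish the two candidate lineages. That second target is the one that tests your haplogroup.

If amplicon three now fits J and the other segment holds, replace the old amplicon. If the J markers vanish from the other segment, resequence the patient's entire mitochondrial genome before you name a haplogroup or report any private change.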